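An antibody column is meant to deliver clean protein for analysis. Yet one that recognises a protein's shape can capture an unusually sugar-rich subset, possibly because molecules missing sugars fold poorly. Repeating the purification just gives you the same skewed picture again.

Or consider releasing epithelial cells from early rhesus placenta with successive trypsin digests. Stop after three rounds to keep the preparation clean, and you get few cells. Most come out later, perhaps once surface material has gone. In each case, the pursuit of cleanliness decides what you get to see.

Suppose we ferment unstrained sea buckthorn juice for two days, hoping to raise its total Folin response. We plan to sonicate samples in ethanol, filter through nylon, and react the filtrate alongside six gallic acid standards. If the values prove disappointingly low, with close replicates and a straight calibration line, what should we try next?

Ask what never reaches the measurement, because a selective preparation can lose the same material very reproducibly. The residue on our filter is the protein that missed the column, or the tissue abandoned after round three. It probably holds reactive compounds, and without it we could dismiss a successful fermentation.

You might blame the nylon and reach for the centrifuge. But in this juice, spinning at 10,000 rpm loses at least as much, around a fifth to a third. What needs changing is when you clarify. Split the earliest and latest extracts, and run one portion as before. Resuspend the other, let the colour develop fully, and only then filter through 0.22 μm nylon and read. Match reaction times, standards and blanks. Those portions should read higher, and if they do, adopt that order for the series.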